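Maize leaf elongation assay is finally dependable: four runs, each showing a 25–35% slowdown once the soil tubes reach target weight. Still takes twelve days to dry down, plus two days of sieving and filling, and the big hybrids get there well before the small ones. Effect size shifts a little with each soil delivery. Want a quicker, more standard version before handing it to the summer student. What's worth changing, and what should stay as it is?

Keep the soil, but start it closer to the target moisture and use one batch all season. Most of your twelve days probably goes on waiting for plants to remove water, which is also why the big hybrids arrive first.

I'd make these changes, in order:

1. Prepare the soil once. Air-dry, sieve and mix enough for the summer plus 20%, then store it in sealed, weighed portions. Pack every tube to your current bulk density.

2. Define the target as a matric potential. The same weight means different stress in different deliveries, so get a retention curve for soil from a successful run, then find the equivalent water content in each new batch. Check resistance at target with a small penetrometer (2 mm, 30° cone) too, since batches can harden differently as they dry and impeded roots can slow leaves even with enough water.

3. Start the drought tubes drier. Try the water content they normally reach four or five days before target. Mix the water in, leave the soil bagged for 48 hours, then pack and plant uniform pregerminated seed in a small moist pocket. Time sowing so that you still measure the same leaf at the same stage, which may limit the days you save.

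4. Hold tubes at target. Weigh daily, top up early arrivals and record their days at target. If the spread still exceeds about two days, start the small hybrids slightly drier.

Leave the tubes, nutrition, growth conditions, measurement time and watered controls for each hybrid as they are. I wouldn't switch to PEG. It acts within hours and suits questions about rapid osmotic responses, but it can restrict root oxygen and, like vermiculite, loses the soil hardening that may contribute to your effect. Either could change how the hybrids rank.

Before handover, run both versions side by side with one large and one small hybrid, using about six tubes per hybrid, treatment and method. Adopt the new one if the slowdown stays around 25–35%, control rates hold and resistance at target is similar, since soil packed drier may harden differently. If the drier start upsets establishment, keep the original dry-down and sow overlapping batches weekly. That comparison would also make a good training run for the student.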